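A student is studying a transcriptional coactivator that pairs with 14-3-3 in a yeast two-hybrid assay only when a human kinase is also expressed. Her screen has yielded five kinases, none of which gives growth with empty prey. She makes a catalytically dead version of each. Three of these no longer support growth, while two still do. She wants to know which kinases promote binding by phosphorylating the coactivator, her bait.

**1. Most people would first cross off the two kinases that work without catalysis. Why is that premature?**

14-3-3 binds many kinases, so a kinase could hold bait and prey together while also phosphorylating the bait. If that bridge alone switches on the sensitive reporter, losing catalysis changes nothing visible. Both hits stay, with phosphorylation undetermined.

**2. What should she measure instead?**

For all five, she should express the coactivator in mammalian cells with active kinase, dead kinase or empty vector, checking that expression is comparable. She then immunoprecipitates it and divides its phosphoprotein stain signal by its total protein signal. From equivalent lysates, she measures how much binds immobilized recombinant 14-3-3 relative to input.

**3. Which results justify further work?**

A kinase advances if its active form lifts both measures above both controls by more than replicate variation, regardless of its mutant's behavior in yeast. It is still only a candidate, since direct phosphorylation must be shown with purified proteins. Negatives are "not detected", because the stain can miss one site among many.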